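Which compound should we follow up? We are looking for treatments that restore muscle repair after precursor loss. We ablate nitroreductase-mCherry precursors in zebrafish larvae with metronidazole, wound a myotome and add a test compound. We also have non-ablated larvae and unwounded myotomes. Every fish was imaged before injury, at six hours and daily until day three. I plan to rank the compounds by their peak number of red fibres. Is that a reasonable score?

Ranking by the peak could select a compound that merely keeps damaged fibres leaky. After ablation, wounded fibres can become red within hours without any precursor fusing, probably by admitting mCherry from dying cells. Your controls each lack one of the two necessary conditions, so they cannot correct for this.

Follow each fibre through stacks with matched settings. Discard those red before injury, and those that redden early, only at ablated wounds, and then fade. Rank on fibres gaining lasting label from about one to two days, with the window set by non-ablated wounds of similar size. Compare each compound with ablated larvae given no compound.

For the leading candidates, film at roughly ten-minute intervals and look for a mononucleate cell merging into a fibre. Count intact precursors separately, excluding fast, debris-laden phagocytes, and check an independent reporter for unlabelled survivors. Report both exclusions.

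Uptake remains an inference, and its size is uncertain. With genuine fibres so scarce, however, a few false ones could reorder your ranking.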